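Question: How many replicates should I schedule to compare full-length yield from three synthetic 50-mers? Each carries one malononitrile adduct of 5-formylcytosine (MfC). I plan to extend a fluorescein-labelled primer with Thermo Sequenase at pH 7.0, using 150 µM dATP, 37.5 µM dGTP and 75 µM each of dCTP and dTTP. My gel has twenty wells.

Best answer: Before counting wells, notice that your yield depends on a site where two nucleotides compete. Inserting a base and extending from it are separate steps, so an abundant nucleotide can win the site and then hold up the strand.

Here the competitors are A and G. Estimates from the related KlenTaq suggest that your mix gives about 85% of strands an A. That isn't a stall fraction, but expect truncation, and replicates that all understate how well your templates can be copied.

Although MfC is known for reading as T, A insertion is what makes Thermo Sequenase pause at pH 7.0. Reverse your ratio to 37.5 µM dATP and 150 µM dGTP, leave the others alone, and allow two hours at 60 °C. Run one pilot lane per template, comparing stalled with full-length product. Once read-through is acceptable, start with triplicates at that ratio.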